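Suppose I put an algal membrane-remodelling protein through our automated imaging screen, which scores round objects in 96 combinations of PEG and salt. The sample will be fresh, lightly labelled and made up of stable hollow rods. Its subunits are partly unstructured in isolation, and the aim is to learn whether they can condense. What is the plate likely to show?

Ninety-six conditions sound thorough, yet none is designed to vary how the protein is assembled. When unstructured segments become part of a larger architecture, they probably lose the freedom needed to form a liquid, and crowding gathers the intact pieces into aggregates. My guess is bundled rods and few round objects. I could mistake that for a firm negative, when the subunits would remain untested.

I'll add a plate in which the rods are broken down beforehand. Light scattering and circular dichroism across a urea series should tell me whether some concentration dissociates them without unfolding the core. If so, I'll pretreat the protein and hold every well at the lowest such concentration, treating 3 M only as a first guess. An assembly-defective mutant gets its own urea-free wells, where droplets would argue against a denaturation artefact.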